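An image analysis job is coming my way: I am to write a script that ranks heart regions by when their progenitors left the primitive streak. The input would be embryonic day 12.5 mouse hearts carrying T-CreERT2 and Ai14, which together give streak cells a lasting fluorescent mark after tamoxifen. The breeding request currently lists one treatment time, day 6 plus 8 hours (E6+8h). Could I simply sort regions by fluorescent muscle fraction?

An E6+8h dose in these mice labels late leavers more completely than early ones. Most atrial and outflow tract muscle lights up, compared with roughly one third of the earlier-departing ventricular lineage. Sorting from highest to lowest would wrongly put the ventricles last.

My script needs a curve of labelled fraction against treatment time for each region, with the earliest rank going to the region whose signal disappears first. I'll ask for the request to be amended to separate pregnancies treated at E6+8h, E6+21h, E7, E7+7h and E7+11h.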